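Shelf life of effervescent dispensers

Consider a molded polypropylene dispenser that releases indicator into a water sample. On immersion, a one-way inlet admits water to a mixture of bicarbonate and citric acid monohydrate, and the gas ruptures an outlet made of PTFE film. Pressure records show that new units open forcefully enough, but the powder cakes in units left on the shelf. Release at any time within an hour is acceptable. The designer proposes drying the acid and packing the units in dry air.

Drying can reduce burst pressure when the outlet is made of gelatin. Removing the acid's water slows gas production, and wet gelatin appears to weaken in the meantime, so it yields to a smaller load. This outlet, however, is PTFE, which neither softens nor degrades in water. A slower charge should reach about the same rupture pressure, only later. The designer's proposal is therefore sound, and the outlet needs no protective coating.

Vacuum-dry the acid, for example at 55 °C for three nights. Combine it with the bicarbonate and close the dispensers in dry air, because powder handled in a humid room can pick up moisture and react early despite having been dried. Heat-seal the units in foil pouches filled with that same air.

Finish with a routine storage check. Immerse at least five new units and five aged for the intended period, recording pressure until each opens. Confirm that the powder has stayed loose, that rupture occurs at the film and at the required pressure, and that every unit fires within the hour.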